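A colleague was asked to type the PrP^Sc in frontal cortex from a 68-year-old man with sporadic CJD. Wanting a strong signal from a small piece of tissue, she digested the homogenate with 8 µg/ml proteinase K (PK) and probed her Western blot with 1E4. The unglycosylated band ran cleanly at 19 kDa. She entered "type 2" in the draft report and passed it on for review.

After mild digestion, type 1 PrP^Sc can show a 19 kDa band with 1E4, and its usual 21 kDa band dominates only above about 25 µg/ml PK. Underdigestion can therefore make the fragment look smaller. Mostly PK-sensitive abnormal PrP can look similar. The evidence comes from very few brains, but her draft should give the band size, antibody and digestion conditions with "type undetermined". Even a provisional type 2 is unsupported.

She should digest equal aliquots at 0, 5, 10, 25, 50 and 100 µg/ml for one hour at 37 °C, alongside type 1, type 2 and non-CJD controls, and probe parallel blots with 1E4 and 3F4. Only doses where those controls read 21 kDa, 19 kDa and blank count, normally 50 µg/ml or more.

If her band persists there and appears with 3F4, type 2 is supported. If it gives way to 21 kDa, the result supports type 1, and a mixture should be suspected only if both persist. If it fades near 25 µg/ml with nothing on 3F4, she should assign neither type and investigate PK-sensitive PrP^Sc.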